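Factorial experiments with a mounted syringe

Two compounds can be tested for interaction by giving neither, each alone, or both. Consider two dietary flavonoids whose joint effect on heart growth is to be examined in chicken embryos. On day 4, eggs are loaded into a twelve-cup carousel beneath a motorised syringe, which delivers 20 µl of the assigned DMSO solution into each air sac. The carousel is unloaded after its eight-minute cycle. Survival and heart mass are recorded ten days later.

The carousel keeps its first egg upright for nearly eight minutes after dosing, while its last hardly waits. Delays of that order have been associated with extra embryo deaths. The proposed explanation is that the embryo, floating uppermost, stays beside concentrated solvent until the egg is tilted. Precise metering offers no protection, and if the combined treatment always occupies the first cups, handling losses may resemble synergy.

Run the instrument with one egg at a time. Premix the combination so that it needs only one injection, and keep hot paraffin and a side-lying rack within reach. Deliver the solution onto the unbroken inner membrane, close the hole and lay the egg horizontally straight away. Only then load its successor. Rotate among the four treatments, and transfer the eggs to randomly chosen incubator positions without standing them up again.

How much upright waiting costs is uncertain, because the advice comes from working experience. Before the main experiment, confirm that eggs given DMSO in this way survive about as well as uninjected ones.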